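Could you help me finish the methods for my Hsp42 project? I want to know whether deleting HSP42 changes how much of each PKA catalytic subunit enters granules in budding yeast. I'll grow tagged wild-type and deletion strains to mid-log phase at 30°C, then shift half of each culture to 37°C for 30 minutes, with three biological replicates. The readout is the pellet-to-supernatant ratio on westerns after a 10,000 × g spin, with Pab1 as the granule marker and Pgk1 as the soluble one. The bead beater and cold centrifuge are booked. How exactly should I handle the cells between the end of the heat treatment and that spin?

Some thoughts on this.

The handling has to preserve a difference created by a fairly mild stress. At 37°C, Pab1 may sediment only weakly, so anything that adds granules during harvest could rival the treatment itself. Avoiding a glucose-free wash of live cells limits that. But could real granules be lost? Assemblies formed under mild heat may be weakly held, and lysis dilutes their components enormously. Freezing cannot protect them once thawed. PKA could then look soluble in both strains, or an Hsp42 effect on stability could pass for altered recruitment.

The markers would not warn me. Pab1 can pellet while a more loosely bound protein washes out, and Pgk1 is soluble either way. So I would crosslink before lysis.

Split every culture as treatment ends, including the 30°C controls, and harvest half natively. For the rest, a practical starting recipe is 1% formaldehyde for an hour in ice water, then 0.1 M glycine. Wash, bead beat cold, clear at 2,000 × g and take the supernatant to your spin. Reverse crosslinks in sample buffer for 20 minutes at 95°C.

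Count recruitment only as enrichment over the fixed 30°C control, with Pgk1 still soluble.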